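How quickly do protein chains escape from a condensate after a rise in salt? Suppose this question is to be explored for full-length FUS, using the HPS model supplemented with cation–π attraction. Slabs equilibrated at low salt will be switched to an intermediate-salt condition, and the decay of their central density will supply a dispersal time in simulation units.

A dispersal time requires a switch that actually dissolves the slab. Although intermediate salt dissolves real FUS condensates, eliminating this model's standard Coulomb term causes no significant change in critical temperature, and doubling it accomplishes little. The initial state must therefore be prepared differently. Multiplying the Coulomb prefactor by four, with the screening length preserved, is an empirical adjustment that raises the critical temperature by approximately 4%. Equilibrate that state at a model temperature of 400 K, drop the multiplier to two, and time the density decay from that moment.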